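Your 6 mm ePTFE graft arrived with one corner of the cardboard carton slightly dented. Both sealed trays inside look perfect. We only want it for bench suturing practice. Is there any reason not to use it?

No, go ahead and use it. A dented carton corner with both sealed trays intact is cosmetic, and the graft will handle and suture normally.

Cut off only what you need for each session, then trim away each finished anastomosis to get plenty of practice from one length. Once it's open, mark the leftovers as bench use only.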